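A biochemist would naturally assume that a good storage buffer is a good assay buffer. Yet the concentrated ammonium sulfate that preserves the protein PAI-1 also masks its inactivation by copper, possibly by making the protein generally more stable.

Detergent can mislead too. Added to keep a protein dissolved, CHAPS probably encourages unfolding, so a melting temperature borrowed from detergent-free work can be much too high. In both, an additive chosen for one benefit alters the property being measured.

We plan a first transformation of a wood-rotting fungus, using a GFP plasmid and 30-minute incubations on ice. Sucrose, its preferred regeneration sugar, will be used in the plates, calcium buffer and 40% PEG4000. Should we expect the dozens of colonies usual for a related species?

- Sucrose corresponds to the salt or detergent.
- Good regeneration corresponds to good storage or solubility.
- Transformant yield corresponds to the property that may shift unnoticed.

We cannot count on dozens, and an empty plate might wrongly condemn the construct. The analogy supplies no mechanism or winning sugar.

In Ilyonectria, sucrose can be best for regeneration yet nearly useless for transformation, while 200 g/L mannitol works well. To see whether this fungus is similar, test mannitol, sorbitol and sucrose in both buffer and PEG, each at 20%, 40% and 60% PEG, in triplicate. Hold the plates constant and rank by transformants, choosing the plating sugar separately.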